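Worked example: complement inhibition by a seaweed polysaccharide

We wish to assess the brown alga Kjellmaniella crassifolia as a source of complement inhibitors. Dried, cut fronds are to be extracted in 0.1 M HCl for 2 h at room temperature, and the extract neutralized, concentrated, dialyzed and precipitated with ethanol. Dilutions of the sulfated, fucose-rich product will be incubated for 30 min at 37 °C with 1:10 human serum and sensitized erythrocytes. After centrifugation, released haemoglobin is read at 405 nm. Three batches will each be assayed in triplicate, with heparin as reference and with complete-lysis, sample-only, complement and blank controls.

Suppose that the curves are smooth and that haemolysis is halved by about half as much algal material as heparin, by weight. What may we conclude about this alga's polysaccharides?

Let's imagine that our conclusion proved wrong despite good controls, and ask where that could happen. One candidate is the assay itself: a polyanion might bind the calcium and magnesium that complement needs, and our controls would not distinguish this from action on complement proteins. It would have to remove much of the available metal, though. Sulfate groups bind these ions weakly in saline, and the usual buffer supplies both, so this is unlikely at concentrations below those needed for heparin.

Going further back, we might worry that acid stripped sulfate or shortened the chains. Two hours in 0.1 M HCl at room temperature is mild, so we expect limited damage, and it would more probably reduce activity than create it. The acid does leave most alginate undissolved, which tells us which fraction we have tested.

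We can conclude that this alga yields a sulfated, fucose-rich polysaccharide fraction that inhibits classical-pathway haemolysis in human serum, with about twice heparin's potency by weight in this assay. That makes it a promising source of complement inhibitors, with fucoidan the likely active material. Identifying the step that it blocks, and measuring its anticoagulant activity, would be our next experiments.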